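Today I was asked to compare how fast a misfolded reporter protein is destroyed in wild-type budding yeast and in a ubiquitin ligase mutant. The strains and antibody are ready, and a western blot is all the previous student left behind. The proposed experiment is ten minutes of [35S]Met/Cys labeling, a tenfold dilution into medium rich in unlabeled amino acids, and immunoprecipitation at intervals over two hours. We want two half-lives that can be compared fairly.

A fading band reports the degradation rate directly only once no new label is entering it. Adding unlabeled amino acids does not always achieve that promptly. Certain trypanosome lines continue incorporating for up to half an hour, although support for this is slim and I cannot assume it applies to yeast. If it does, synthesis will conceal early destruction and my reporter will look too stable.

I will start by chasing both strains with and without cycloheximide for 0, 5, 10, 20 and 30 minutes. A degraded reporter leaves no fragment to add back, so I will follow total acid-precipitable counts per culture volume as well as the band. Level counts without the drug would let me use the protocol as written.

Should the counts keep climbing, I will find the lowest concentration that stops them, put it in the warm chase medium for both strains, and take time zero straight after mixing. Dropping the early samples would sacrifice the period when much of the reporter disappears. I can then fit exp(−kt) and calculate ln(2)/k. Since blocking translation might alter turnover, I will also compare the later decay in treated and untreated cells.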